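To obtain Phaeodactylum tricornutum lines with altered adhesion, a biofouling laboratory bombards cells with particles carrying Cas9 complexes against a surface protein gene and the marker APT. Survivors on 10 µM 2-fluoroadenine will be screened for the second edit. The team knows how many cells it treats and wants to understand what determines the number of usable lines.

A usable line must lose APT, carry the second edit and grow. Therefore, expected lines = cells plated × APT knockout fraction × fraction of those co-edited × probability of forming a colony.

Drug-only agar leaves that last factor needlessly low. Supplement it with 5 µg/ml adenine, which recovers substantially more knockouts while preserving selection. This holds although adenine injures wild-type cells and knockouts lack its salvage enzyme. The mechanism is unknown and the evidence is narrow, so compare confirmed knockouts per plated cell on both media using one divided batch, with guide-free controls.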